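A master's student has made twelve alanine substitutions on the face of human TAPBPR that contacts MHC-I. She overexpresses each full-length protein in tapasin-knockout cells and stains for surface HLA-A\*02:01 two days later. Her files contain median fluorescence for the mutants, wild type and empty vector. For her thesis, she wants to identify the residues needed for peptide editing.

Surface HLA-A\*02:01 can recover in these cells even when TAPBPR cannot bind folded MHC-I. The TN6 mutant has that defect, yet at full length it rescues broadly like wild type.

**1. Does normal rescue show that a residue is dispensable for editing?**

No. The native transmembrane domain and tail keep TAPBPR mainly in the ER and Golgi. There it probably assists nascent MHC-I through a more forgiving interaction, which can conceal an editing defect.

**2. How should she rebuild her panel?**

She should attach each luminal domain to the HLA-G transmembrane domain. These proteins can travel to the surface, and their rescue depends on engaging folded MHC-I. Each mutant's score is (mutant − vector)/(wild type − vector), using wild type with the same anchor.

**3. When can she trust a low score?**

The anchor effect is known from just one overexpression system, so she must first see TN6 score high at full length and near zero as a fusion. She should then check total and surface TAPBPR for expression problems and confirm slow peptide exchange with the purified ectodomain.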